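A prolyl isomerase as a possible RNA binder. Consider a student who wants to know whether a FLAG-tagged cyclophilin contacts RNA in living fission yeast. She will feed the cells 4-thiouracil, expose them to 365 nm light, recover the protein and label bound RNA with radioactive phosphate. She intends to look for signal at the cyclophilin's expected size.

That position alone can mislead. In the cyclophilin Cyp4, a minor, slower form carries the label while the main band stays blank, though this single, unquantified example establishes no rule. She should probe her radioactive membrane for FLAG and evaluate each species against untagged and no-UV controls. Comparing direct denaturing lysis with a lysate time course then tests for cleavage during handling, a particular concern for faster bands. A labeled minor form passing both tests should be reported as a candidate binding subpopulation, without declaring the main form inactive, because labeling efficiency varies.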